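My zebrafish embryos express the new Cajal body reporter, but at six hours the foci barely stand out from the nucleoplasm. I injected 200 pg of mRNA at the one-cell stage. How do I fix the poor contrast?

Inject less mRNA first. At 200 pg you are probably saturating the binding sites in the Cajal bodies, so the excess reporter just brightens the nucleoplasm. Try 25, 50 and 100 pg alongside 200 pg in one clutch, keeping the volume at about 1 nl, and choose the lowest dose you can image cleanly. As a quick check, look at your existing images: if the dimmest nuclei have the best contrast, dose is the likely problem.

Out-of-focus light is the next suspect. Dechorionate, mount in about 0.8% low-melting agarose against the coverslip, and image superficial cells by confocal with a 40x or 60x water objective. Use a pinhole near one Airy unit and 0.5 µm steps, and avoid saturated pixels. Judge single sections of interphase nuclei, since the bodies disassemble in mitosis. Compare doses by the ratio of focus to nucleoplasm intensity after subtracting background.

If contrast is poor at every dose, suspect the construct. Coinject a little coilin mRNA tagged in another color, or stain for coilin. Crisp coilin foci without reporter enrichment mean you should move the tag to the other end and check for cleaved fluorescent protein on a blot. If your reporter is a snRNP protein, also look a few hours later, as it needs time to assemble and some nucleoplasmic signal is normal.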